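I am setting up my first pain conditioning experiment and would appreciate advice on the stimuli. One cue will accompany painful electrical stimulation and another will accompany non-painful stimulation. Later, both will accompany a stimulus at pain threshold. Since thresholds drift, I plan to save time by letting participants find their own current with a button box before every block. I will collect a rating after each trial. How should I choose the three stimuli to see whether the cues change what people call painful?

A threshold that people set for themselves can feel considerably more painful during testing. Control and anticipation probably soften calibration shocks, and intervening painful trials may sensitize people. You might expect a below-threshold train, cut from five pulses to three, to hurt only occasionally. Be prepared for it to hurt on something like three trials out of four. I would therefore plan as follows.

1. Teach participants a scale on which −50 means no sensation, 0 means pain threshold and +50 means the worst imaginable pain.
2. Make the adjustment stage resemble the task, including a neutral cue of the same kind as your conditioned cues.
3. Ask them to bring five pulses to −5 or lower. You can use 0.5 ms pulses with 5 ms gaps.
4. Hold that current, and begin with one pulse as the non-painful stimulus, seven as the painful one and three at most as the test.
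5. Above all, pilot with the computer scattering tests unpredictably among conditioning trials. Find the share rated above zero with each cue. You want the two shares to average about 50%.
6. If they run high, move to two pulses or a −10 target. These options have not been tested, so run another pilot. Add pulses to the painful train if it stops hurting.
7. Recalibrate between blocks, always giving both cues the same test stimulus. Log current, mean rating and share painful for each block.

Do not wait for habituation to fix an overshoot. Every new self-adjustment carries the bias again, and people can choose higher currents while also reporting more pain. That pattern should make you suspect overcorrection.

Your conditioning effect is each person's difference between cues, since distance from 50% partly reflects calibration. This advice rests on modest evidence from healthy young adults with vibration cues, and may not carry over to patients, other pulse timings or computer-run staircases.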